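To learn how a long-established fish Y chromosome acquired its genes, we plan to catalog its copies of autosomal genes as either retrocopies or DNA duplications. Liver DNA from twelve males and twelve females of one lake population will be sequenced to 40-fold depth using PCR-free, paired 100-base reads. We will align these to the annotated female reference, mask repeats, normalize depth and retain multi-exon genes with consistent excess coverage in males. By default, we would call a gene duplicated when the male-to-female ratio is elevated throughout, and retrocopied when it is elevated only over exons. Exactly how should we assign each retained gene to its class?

Let's start with the expected signal. One Y copy added to two autosomal copies gives a male-to-female ratio of 1.5. With twelve fish per sex at 40-fold depth, we should detect that readily. PCR-free libraries, repeat masking and consistency across males limit amplification bias, repeat artifacts and ordinary copy number polymorphism.

But the extra male reads come from a sequence absent from our reference, and they count only if they still align to the autosomal parent. On an old Y, introns will usually have accumulated substitutions and indels faster than constrained exons. A DNA duplicate can therefore contribute exonic reads while its intronic reads fail to map, giving exactly our proposed retrocopy pattern. More depth will not fix this, and the error will preferentially affect older duplicates.

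We need the structure of the copy itself. A retrocopy joins one exon directly to the next, whereas a DNA duplicate keeps intervening sequence, however diverged. Our 100-base reads can span those boundaries, and since we sequenced DNA, liver transcripts should not supply spliced junctions. For each gene, we should gather exon-matching reads with their clipped ends and unmapped mates, assemble them locally, and identify the Y sequence by variants shared among males and absent from females. We should also search the raw reads from both sexes against predicted exon–exon junctions.

We then call a retrocopy when precise exon–exon joins recur across males and are absent from females, ideally at two or more junctions. We call a DNA duplication when male-specific exon sequence continues into intronic sequence at the parent's internal boundaries, even if that sequence no longer aligns. Elevated intronic depth supports this call. Genes with both signatures may have both kinds of copy, and genes with neither stay unresolved.

The default carries a substantial risk of mislabeling old duplications as retrocopies, so we use coverage to find candidates and male-specific junctions to classify them.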